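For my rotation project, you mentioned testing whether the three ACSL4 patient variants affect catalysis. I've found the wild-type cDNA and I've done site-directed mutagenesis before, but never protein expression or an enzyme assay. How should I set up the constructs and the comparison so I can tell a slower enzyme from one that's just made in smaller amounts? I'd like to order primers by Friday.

Express each variant in HEK293T cells and divide its activity by the amount of ACSL4 in the same sample. You won't need to purify anything.

1. Put wild type in a CMV vector such as pcDNA3.1 with an N-terminal FLAG tag, and make all mutants from that plasmid. Keep the native stop codon, since C-terminal tags can slow ACSLs, leaving less signal for comparing variants. That's uncertain for ACSL4, and N-terminal tags aren't guaranteed harmless, so also make untagged wild type and compare activity per enzyme once using an ACSL4 antibody.
2. Before ordering primers, check which isoform the patient numbering uses, because the long and short forms differ by 41 residues. Sequence each finished plasmid completely.
3. Transfect wild type, the variants and empty vector side by side, harvest at 48 hours, and freeze membranes in aliquots. Do three independent transfections.
4. Measure radiolabeled arachidonoyl-CoA formation, starting with 50 µM arachidonate, 5 mM ATP, 8 mM magnesium chloride, 0.25 mM fresh CoA and 1 to 5 µg protein for five minutes at 37 °C. LC-MS also works. Practice on wild type until rates are linear with time and protein.
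5. Subtract the empty-vector rate, then divide by FLAG signal from a fluorescent western that includes a wild-type dilution series.

Less protein with normal activity per FLAG suggests an expression or stability problem, while lower activity per FLAG indicates an impaired enzyme, through catalysis or misfolding. Follow up by titrating arachidonate and ATP, since saturating substrate can hide a Km defect. If a variant expresses poorly, transfect less wild-type DNA to compare at matched levels.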